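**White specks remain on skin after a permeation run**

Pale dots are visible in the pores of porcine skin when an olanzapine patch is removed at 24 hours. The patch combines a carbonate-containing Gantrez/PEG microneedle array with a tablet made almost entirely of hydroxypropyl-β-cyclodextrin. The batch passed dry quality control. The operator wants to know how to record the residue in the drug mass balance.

Do not wipe the site or assume the dots are drug. Concentrated cyclodextrin of this type can detach Gantrez/PEG tips even when the dry needles were sound. Under magnification, match the dots to truncated needles. Rerun the full wear period with the same tablets and with glucose substituted for cyclodextrin. If only cyclodextrin causes losses, keep the solubiliser and switch to PVA/PVP crosslinked with citric acid. If both do, investigate curing, swelling and handling. Evidence remains scant, so verify that the replacement comes out intact under your actual tablet.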